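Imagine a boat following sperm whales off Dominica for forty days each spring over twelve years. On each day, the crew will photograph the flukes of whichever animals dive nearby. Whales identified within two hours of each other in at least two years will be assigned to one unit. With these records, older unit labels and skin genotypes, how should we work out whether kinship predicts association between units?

Suppose two whales have an independent chance p of a qualifying encounter on each of n days. Their chance of at least one that year is 1 − (1 − p)^n, which approaches one as effort grows, even for small p. Two such years link them permanently. Days apart subtract nothing, so occasional and constant companions receive the same verdict, and a merger or subdivision can vanish into one unit.

To recover that information, we need rates for each year. Take subsets from older labels or another year, which prevents circularity, and compare same-day identification rates within and between them, excluding mother–calf pairs. Much lower rates between subsets reveal a gap.

Why would a gap arise? Joint identification requires both that the whales be present and that both be photographed. True separation lowers the first probability, while partial coverage of a widely spread unit lowers the second. The rule's blindness is certain, but which explanation accounts for the gap is unsettled.

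Either way, the action is the same. Keep the older labels, date steady mergers, and first try labelled subsets for lasting gaps. Test kinship pooled and split. Since one related, merging pair can supply most of a weak trend, repeat between-unit tests without it.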